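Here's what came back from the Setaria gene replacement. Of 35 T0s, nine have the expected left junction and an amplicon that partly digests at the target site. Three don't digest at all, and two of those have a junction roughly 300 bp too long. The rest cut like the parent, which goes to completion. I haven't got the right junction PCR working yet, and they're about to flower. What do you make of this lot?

Your best bets are the two non-cutters with long junctions. Bag and self all three non-cutters now, then the nine as space allows, and freeze leaf from each flowering tiller. The right junction can wait while seed sets.

- Losing both sites probably marks strong, early cutting, which favours heritable replacement, though end joining alone can do it. A long junction may be donor inserted into donor, but can also be true targeting with end joining on the left and homologous repair on the right.
- The third non-cutter probably has two indels, or an indel and a large deletion, if it lacks the left junction. If it has a normal junction, it could be your best plant.
- The nine look like ideal heterozygotes, but may be chimeras, or have an ordinary indel plus a junction lying elsewhere. Map your primers against the entire transferred DNA. If the outer one binds, say in a repeated promoter, recombined donor can recreate the junction. If not, these are better prospects.
- The other 23 can go, provided they are junction negative.

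This ranking is provisional, so check it by amplifying across the whole locus with both primers outside the homology arms, using a long-range polymerase, and nanopore sequence the products. That reads both junctions and separates the alleles. Large insertions may not amplify, so seeing only one allele doesn't prove homozygosity. Check your digest primers too, since a pair lying within the donor will also amplify randomly integrated copies.

For the right junction, first test the outer primer on parental DNA with a partner that binds the native locus. Then try a 55 to 68°C gradient with 3 to 5% DMSO, as Setaria is often GC rich. If it works on a synthetic junction template but not your plants, suspect the right ends themselves.

Harvest tillers separately and genotype about 24 T1s per plant, more for weak positives. Look for offspring that retain the junction and carry only the donor-derived allele, since a junction segregating independently of the target lies elsewhere. Check both ends, keeping those with a precise allele and no stray donor or nuclease. Fresh seed is often dormant, so allow for after-ripening or a gibberellin treatment.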